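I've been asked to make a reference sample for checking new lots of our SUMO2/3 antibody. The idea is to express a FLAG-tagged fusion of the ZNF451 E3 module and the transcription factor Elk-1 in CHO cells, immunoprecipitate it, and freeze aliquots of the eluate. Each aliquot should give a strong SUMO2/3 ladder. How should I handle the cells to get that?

The usual first move would be a dose of MG132 to stop the conjugates being degraded. I can't assume that helps. On p53 fused to this module, 20 µM for 4 hours gives a fainter SUMO2/3 signal after immunoprecipitation from cleared HEK293 lysate. I don't know that Elk-1 in CHO will do the same, especially as labs' results with proteasome blockade conflict.

So I'll try MG132 beside vehicle, lysing each in our normal buffer and in hot SDS, in case conjugates end up in the pellet. I'll dilute the SDS, capture the fusion, and divide SUMO2/3 signal by FLAG signal.

Why would the drug reduce the signal at all? The cause isn't settled. MG132 does lower free SUMO2/3, and that could hamper a module needing both a donor SUMO and a second on the E2's back. Ubiquitin might also compete for the same lysine. Neither changes my plan.

If only normal lysis shows a drop, I'll use hot SDS. If both do, or nothing changes, I'll skip MG132. It goes into the batch only if the ratio rises.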